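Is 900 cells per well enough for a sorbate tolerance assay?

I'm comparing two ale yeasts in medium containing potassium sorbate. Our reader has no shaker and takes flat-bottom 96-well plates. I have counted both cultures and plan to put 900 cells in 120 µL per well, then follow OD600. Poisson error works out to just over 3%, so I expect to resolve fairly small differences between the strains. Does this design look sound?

Your arithmetic is right, but it describes only how many cells enter a well. OD also depends on how their descendants are arranged. Nine hundred yeast will drop to the bottom and become little colonies with clear plastic between them. Since the optics probe only a portion of that surface, replicates can disagree well beyond your estimate. There is no dependable figure for the extra scatter, so you have to measure it.

Seed heavily enough for growth to merge into one layer. A good first choice is log-phase culture at a final cuvette OD600 of 0.01, which means tens of thousands of cells per well. Use 200 µL as well, because cells in shallower liquid tend to pile up centrally and around the rim. Add 100 µL of cells at 0.02 to 100 µL of double-strength sorbate and pipette gently four times.

Beforehand, run each strain at that density and a few on either side, with at least four replicates. Inspect them the following day, including sorbate wells that grew. Go with the lowest density where the layer is uniform and the curves lie together.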